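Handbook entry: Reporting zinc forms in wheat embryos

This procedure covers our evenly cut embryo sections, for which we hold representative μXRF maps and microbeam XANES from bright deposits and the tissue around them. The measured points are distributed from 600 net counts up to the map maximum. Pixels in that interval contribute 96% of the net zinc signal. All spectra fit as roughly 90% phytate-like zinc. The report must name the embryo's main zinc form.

1. **Check how much zinc the points represent.** Agreement on and off deposits misleads when all usable spectra come from enriched places and much of the metal sits in unmeasured, dilute tissue. That situation calls for comparison with bulk XANES. Here the sampled interval holds 96% of the zinc, so there is no large missing pool.

2. **Confirm that the fits share their standards and energy calibration.** This makes their fractions comparable and allows you to combine them.

3. **Average the results in the normal way.** The spectra agree across the concentrations that matter, so the weighting will have little effect.

4. **State the allowance for unsampled zinc.** With coverage w and fitted fraction f, the overall fraction lies between w × f and w × f + 1 − w. Here that is about 86% to 90%, before fitting uncertainty, so the remainder cannot change which form leads.

5. **Report that embryo zinc is predominantly phytate-like.** Include the coverage figure, because it justifies extending the point results to the embryo. This conclusion needs no additional beamtime.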